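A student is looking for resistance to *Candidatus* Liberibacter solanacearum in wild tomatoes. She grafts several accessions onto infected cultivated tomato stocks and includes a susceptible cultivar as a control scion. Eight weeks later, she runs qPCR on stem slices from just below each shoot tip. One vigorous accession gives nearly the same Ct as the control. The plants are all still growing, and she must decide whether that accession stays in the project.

**1. She should test leaves separately before rejecting the accession. Why does this matter most?**

The infected stock may be supplying the stem's bacteria, and qPCR detects them alive or dead. In citrus on Liberibacter-infected roots, even shoot tips occasionally match susceptible controls while leaves stay negative and budwood transmits nothing. Her stem result therefore leaves susceptibility unresolved.

**2. What should decide the matter?**

After confirming stock infection, she should repeatedly assay midribs and young leaves, graft shoot tips onto healthy susceptible tomatoes, and test those recipients' leaves. Finally, she should cut the scions back and assay regrown leaves. Reproducible leaf infection or control-like transmission warrants rejection. If all three tests stay negative while controls turn positive, the accession is apparently resistant, with bacterial DNA in stems. Failed grafts count as missing.

**3. What remains uncertain?**

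The reasoning is borrowed from limited citrus evidence, so she must establish tomato timings and cutoffs by running controls through every test. Low-level infection remains possible, and field performance is unknown.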